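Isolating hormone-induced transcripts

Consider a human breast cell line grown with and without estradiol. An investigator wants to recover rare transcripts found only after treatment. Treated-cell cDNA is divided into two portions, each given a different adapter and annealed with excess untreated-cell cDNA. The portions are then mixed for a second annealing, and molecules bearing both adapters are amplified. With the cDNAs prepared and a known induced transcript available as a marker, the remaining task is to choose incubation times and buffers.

Time and buffer must be chosen together, because both hybridizations draw on one supply of single strands. Prolonging the first removes shared sequences more thoroughly but leaves the second nearly stalled. If polyethylene glycol (PEG) remains at 5%, a first step exceeding roughly 18 hours may yield no amplifiable library. The benefit of waiting is realized only when the second step is accelerated.

In practice, each 10 ng tester portion is denatured under oil with 600 ng of driver in 5 µl at 5% PEG, then held at 68 °C for about 45 hours. The portions are united without denaturation, and PEG is increased to 15%, which raises effective DNA concentrations. A volume V requires V × (target − current)/(stock − target) of stock, so 10 µl takes 3.3 µl of 45% PEG. A further 24 hours precedes dilution, end filling and nested suppression PCR.

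Because these timings are not broadly established, several durations should be tried with and without the increase, checking product first and marker enrichment second. Where PEG must stay fixed, about 8 hours is the safer, less enriching choice.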